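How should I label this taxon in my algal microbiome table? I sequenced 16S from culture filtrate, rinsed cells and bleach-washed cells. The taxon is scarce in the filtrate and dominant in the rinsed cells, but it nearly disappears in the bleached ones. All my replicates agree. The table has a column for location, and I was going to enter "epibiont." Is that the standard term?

Losses after bleaching are usually read as surface residence, but bacteria that live inside algae can show the same drop. Bleach might damage their DNA within the host, or remove an abundant extracellular stage. Either effect would recur in every replicate.

Enter "closely associated, location unresolved," give both percentages, and mention those two possibilities alongside surface attachment. Evidence for this caution is limited, and your taxon may really be external. To find out, use taxon-specific fluorescence in situ hybridization with an antisense control, and inspect confocal cross-sections of many cells.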